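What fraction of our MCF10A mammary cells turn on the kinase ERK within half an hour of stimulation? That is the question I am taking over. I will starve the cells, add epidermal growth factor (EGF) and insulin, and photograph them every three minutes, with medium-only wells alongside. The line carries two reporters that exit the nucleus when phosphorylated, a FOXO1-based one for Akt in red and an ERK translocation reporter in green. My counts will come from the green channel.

These cells and this stimulus make me stop over the timing. In starved MCF10A cells given EGF with insulin, the FOXO1 reporter lacks specificity for Akt for about the first hour. If I were counting Akt responders, I would have to exclude that hour and use a later period validated with two Akt inhibitors.

But my counts come from the ERK reporter, which is specific both early and late under these very conditions. Cutting the first hour would remove the event I am supposed to count and gain me nothing.

I'll outline each nucleus and a surrounding ring of cytoplasm, subtract background, and divide cytoplasmic by nuclear green intensity. A responder will be a cell whose rise above its own baseline exceeds the fluctuations in the medium-only wells. Because I only need a yes or no, a cell that drives the reporter to its ceiling still counts correctly.

I'll use every frame through 30 minutes and report the responding fraction for each well.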